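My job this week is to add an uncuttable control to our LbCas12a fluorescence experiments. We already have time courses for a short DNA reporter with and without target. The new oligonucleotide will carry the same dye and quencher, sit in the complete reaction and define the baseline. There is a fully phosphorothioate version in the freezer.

Grabbing that tube would inflate my baseline and understate the enzyme's activity. Once activated, LbCas12a cleaves even fully phosphorothioate or 2′-O-methyl reporters, so both grow brighter. I'll get one made entirely of locked nucleic acid, because leaving DNA positions allows slower or more localized cutting. With the evidence limited and mixed across laboratories, I must verify it here. Beyond our usual run time, its signal with target should match its signal without, while plain DNA lights up, and a denaturing gel should show no fragments.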